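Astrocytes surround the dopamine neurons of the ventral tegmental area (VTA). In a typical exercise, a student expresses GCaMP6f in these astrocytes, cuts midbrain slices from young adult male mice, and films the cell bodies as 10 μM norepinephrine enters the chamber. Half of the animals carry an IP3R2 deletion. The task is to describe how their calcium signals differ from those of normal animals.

VTA astrocytes can release stored calcium without IP3R2. Norepinephrine may therefore activate most somata of either genotype, producing tall oscillations in normal cells and a sustained signal roughly two thirds lower in mutants. Scoring cells as active or inactive conceals this difference. Instead, normalize to pre-drug fluorescence as (F − F0)/F0, then compare waveform, peak and area during the first minute of response. This pattern is not firmly established, and even normal cells fail to respond in some laboratories, for reasons unknown. Demonstrate wild-type responses in your own slices before judging the mutants.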